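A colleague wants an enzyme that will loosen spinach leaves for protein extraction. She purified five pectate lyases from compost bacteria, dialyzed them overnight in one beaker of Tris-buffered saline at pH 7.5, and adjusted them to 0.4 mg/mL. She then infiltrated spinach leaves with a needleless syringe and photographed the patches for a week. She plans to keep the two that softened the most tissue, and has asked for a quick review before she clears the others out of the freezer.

She should keep all five for now. Pectate lyase optima can lie anywhere from about pH 4 to 9 or above, so her ranking partly reflects which enzymes suit pH 7.5. One that softens a leaf within hours at its optimum may do almost nothing for days in the wrong buffer. The essential repair is to find each optimum and test the enzyme there.

1. Prepare 50 mM acetate, MES, Tris and glycine buffers spanning roughly pH 3.8 to 10, with overlaps to reveal effects of the buffer itself. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Follow absorbance at 235 nm against matching blanks. Activity in µmol/mL/min is the slope per minute divided by (4.6 × path length in cm).
2. Dialyze each enzyme at its optimum, or the nearest pH at which it is stable. Avoid phosphate, which precipitates calcium. Spin, then remeasure protein and activity.
3. Bring all five to one concentration between 0.3 and 0.5 mg/mL, with equal calcium. Dilute if the responses saturate.
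4. Infiltrate each next to its own final dialysate. If that alone hurts the spinach, weaken the buffer or moderate its pH. Include inactivated enzyme, preferably a catalytically dead variant, to confirm that damage needs catalysis.
5. Score against the paired control at about five hours, then daily for up to seven days, keeping softening separate from dry necrosis.
6. Reassay weak candidates before dropping them, and state the pH beside every rank.

If her extraction must run at a set pH, she should also compare them on spinach at that pH. Direct evidence for the effect in leaves is thin, mostly visual, and does not separate pH from buffer composition. Infiltrating her original preparations alongside the new ones will show how much it matters here.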